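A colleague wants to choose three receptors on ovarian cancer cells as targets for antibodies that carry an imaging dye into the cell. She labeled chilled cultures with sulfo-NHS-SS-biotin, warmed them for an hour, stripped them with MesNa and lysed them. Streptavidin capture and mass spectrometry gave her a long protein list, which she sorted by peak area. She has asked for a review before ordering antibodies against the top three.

The order should wait. Some surface biotin survives stripping, so an abundant receptor that barely enters the cell can top this list.

First measure the problem. Prepare unstripped cells, never-warmed stripped cells and warmed stripped cells. Fix, permeabilize and stain them with fluorescent streptavidin for flow cytometry. Relative to the unstripped total, the never-warmed signal gives the residual r, and warmed minus never-warmed estimates the uptake f. Cross-check r on a nonreducing blot against diluted, unstripped lysate.

The contaminating share is r(1 − f) / [f + r(1 − f)]. Residuals can range from under 0.1% to about 2%. At the upper end, a receptor with 2% uptake owes half its signal to background. If that could change her choice, she should repeat the experiment as follows, working at 0–4 °C with calcium and magnesium in the PBS.

1. Chill for 10 minutes after uptake.
2. Strip three times, for 10–20 minutes each in darkness, with fresh 300 mM MesNa in 50 mM Tris pH 8.6, 100 mM NaCl, 1 mM EDTA and 0.2% BSA.
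3. Rinse, quench with 5 mg/mL iodoacetamide for 10 minutes in darkness, and wash.
4. Mask the intact cells with 25–50 µg/mL free streptavidin in PBS with 1% BSA for 30 minutes.
5. Wash five times, since leftover streptavidin would hide internalized biotin upon lysis.
6. Lyse in reductant-free RIPA for 20 minutes and clear at 18,000 × g for 10 minutes.
7. Dilute 1:4 in PBS with protease inhibitors, capture on streptavidin beads, wash with detergent and high salt, and elute with 150 mM MesNa in PBS with 0.1% Triton X-100.
8. Subtract an identically processed never-warmed control peptide by peptide, set aside proteins near background, and rank again.

Evidence for masking is thin and labs' results vary. She should titrate until never-warmed cells stain like unlabeled ones while warmed cells keep their internal signal.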